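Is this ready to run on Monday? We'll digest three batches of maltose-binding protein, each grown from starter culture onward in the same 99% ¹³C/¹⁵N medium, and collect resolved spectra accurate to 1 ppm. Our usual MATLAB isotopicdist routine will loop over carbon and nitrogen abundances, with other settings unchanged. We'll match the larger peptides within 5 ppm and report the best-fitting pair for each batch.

Carryover of unlabeled starter medium is the common objection, but you have avoided it by labeling from the outset.

I'd pause over reusing a familiar calculation at compositions so remote from those it was designed for. The visible parameters get updated, while the hidden numerical choices stay behind. Any resulting bias passes into every fit, and consistent answers across samples won't expose it.

Your three batches could therefore agree on the wrong enrichments. Carbon and nitrogen compensate for each other in the envelope, and 5 ppm matching already admits a whole valley of wrong pairs. Displaced simulated peaks would stop you from tightening it, making the spectrometer seem to be the limitation.

Make two changes before Monday. First, replace isotopicdist with a direct centroid calculator such as emass. Used your way near full labeling, isotopicdist can be over 5 ppm wrong for peptides and over 15 ppm for proteins, probably through its natural-abundance defaults. Those sizes are only lightly supported and the direction isn't known, so a fixed correction won't do. Verify the replacement's fully labeled masses by hand, to well within 1 ppm.

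Second, narrow the matching to 1 ppm, giving unmatched simulated peaks zero observed intensity. Scale both patterns to 100, refine the grid to 0.1 percentage point, and report a pair only where the root-mean-square error forms a compact well below about 10.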